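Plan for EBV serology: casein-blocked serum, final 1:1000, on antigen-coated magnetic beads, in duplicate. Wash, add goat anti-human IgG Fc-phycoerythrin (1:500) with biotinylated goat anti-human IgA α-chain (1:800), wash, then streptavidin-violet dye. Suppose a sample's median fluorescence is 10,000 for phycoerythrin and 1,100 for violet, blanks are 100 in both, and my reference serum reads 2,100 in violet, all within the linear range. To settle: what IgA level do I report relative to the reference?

Let's start with what could run out. Serum contains roughly 10 mg/mL IgG and 2 mg/mL IgA, so at 1:1000 we have about 10 and 2 µg/mL. Assuming typical stocks, our detection antibodies are around 1 µg/mL. Unwashed serum could swamp them, but we wash first, leaving perhaps nanograms of bound antibody per well against roughly 50 ng of each detector. The washes likewise remove any free biotin from the casein and excess biotinylated antibody before streptavidin arrives.

Next we ask whether IgG crowds IgA off the antigen. We can't compare their amounts from 10,000 and 1,100, since the dyes and amplification differ. To halve the IgA signal, IgG would have to block about half the relevant sites. That can happen with strong sera, but binding would then be flattening with concentration. Our readings are in the linear range, which argues against substantial crowding.

Could phycoerythrin leak into violet? Our net signals are 9,900 and 1,000, so 1% leakage would supply a tenth of the IgA reading. But phycoerythrin emits near 575 nm, far from a typical violet detection band of roughly 420 to 450 nm, so leakage should be negligible.

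We can therefore subtract the blanks and divide: (1,100 − 100)/(2,100 − 100) = 0.50. We report antigen-specific IgA at 50% of the reference serum, with no correction for IgG.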